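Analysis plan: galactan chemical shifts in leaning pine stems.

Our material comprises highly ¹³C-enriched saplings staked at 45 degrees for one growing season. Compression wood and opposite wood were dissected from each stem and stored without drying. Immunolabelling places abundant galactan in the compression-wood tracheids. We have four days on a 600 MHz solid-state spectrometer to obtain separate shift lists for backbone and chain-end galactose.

We will acquire matched cross-polarisation proton-driven spin diffusion spectra with 30 ms mixing and subtract opposite-wood slices from compression-wood slices. The C4 slice at 78.5 ppm will supply backbone shifts, and that at 69.5 ppm will supply chain-end shifts. Reference scaling will start from cellulose at 89 ppm and then be varied to reject unstable peaks. Differences will support assignment only, since opposite wood contains some galactan.

We will not rely on mobility selection or INADEQUATE. Even undried compression wood holds relatively rigid, disordered galactan, which those experiments separate poorly from cellulose.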